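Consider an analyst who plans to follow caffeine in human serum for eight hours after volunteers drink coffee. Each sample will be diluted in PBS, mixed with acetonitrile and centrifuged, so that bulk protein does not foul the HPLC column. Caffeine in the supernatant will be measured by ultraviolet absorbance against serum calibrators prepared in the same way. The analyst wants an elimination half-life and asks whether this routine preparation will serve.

It will. When choosing a diluent for solvent precipitation, ask what has to stay dissolved. If the answer is a small, scarce protein, the choice can be decisive. In human serum diluted twentyfold, such proteins mostly survive 60–65% acetonitrile when the diluent is water, but precipitate at lower percentages when it is PBS.

Caffeine, however, is a small organic molecule, and at serum concentrations it stays dissolved in aqueous acetonitrile with or without buffered saline. No protein needs to be kept. The precipitation has only to remove abundant protein, and PBS is entirely suitable for that purpose.

The analyst should therefore add the internal standard, dilute in PBS and add three volumes of acetonitrile to every two volumes of diluted sample. This gives 60% solvent, enough to bring down most of the abundant protein. After incubation and centrifugation, the supernatant is evaporated and taken up in mobile phase. Calibrators and controls receive the same treatment, and the time course proceeds with PBS as planned.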